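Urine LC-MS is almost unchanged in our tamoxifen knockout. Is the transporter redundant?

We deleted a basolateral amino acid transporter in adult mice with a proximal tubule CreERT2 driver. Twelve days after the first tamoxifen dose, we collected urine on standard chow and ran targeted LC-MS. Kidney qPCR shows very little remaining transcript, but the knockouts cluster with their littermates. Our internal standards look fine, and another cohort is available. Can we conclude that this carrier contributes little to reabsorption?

Best answer: Profiles like yours can arise when the gene is gone but its product is still working. Tubular cells are long-lived, and a stable transporter can stay in their membranes for weeks after its mRNA disappears. At twelve days, more than half could remain in cortex, where most amino acids are recovered. Changing the inducer does not remove that protein. Standard chow also leaves spare transport capacity, so you cannot claim redundancy yet.

Move the next collection to about five weeks.

1. Induce age-matched knockouts and Cre-negative littermates with your validated tamoxifen course, counting the first dose as day 0. Plan a short booster around days 28–30.
2. Take pilot kidneys at roughly two, four and five weeks. Immunoblot cortical and medullary membranes separately, since faster medullary loss can make whole kidney look misleadingly depleted. Co-stain sections for your target and the proximal marker B0AT1.
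3. Calculate depletion as 1 − (normalized knockout signal / normalized control signal). Look for about 0.9 in cortex.
4. By day 28, divide each genotype between isocaloric 18% and 40% casein diets. The heavier load can expose a leak that barely registers on normal food.
5. Habituate the mice to metabolic cages on days 32–34, offering food for 16 hours from lights-off.
6. Collect urine on days 35–36, followed by plasma and kidneys. Run the full amino acid panel, because substrates of cooperating exchangers may also spill over. Plasma can remain normal despite substantial urinary loss.
7. Repeat the protein measurements in these same animals.

The timing rests on limited evidence from one transporter under doxycycline induction, and the booster's own contribution is unknown. Let your pilot settle the date for tamoxifen, and hold a later cage booking. Redundancy becomes a reasonable interpretation if urine stays normal under dietary load once the cortical protein is largely gone.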